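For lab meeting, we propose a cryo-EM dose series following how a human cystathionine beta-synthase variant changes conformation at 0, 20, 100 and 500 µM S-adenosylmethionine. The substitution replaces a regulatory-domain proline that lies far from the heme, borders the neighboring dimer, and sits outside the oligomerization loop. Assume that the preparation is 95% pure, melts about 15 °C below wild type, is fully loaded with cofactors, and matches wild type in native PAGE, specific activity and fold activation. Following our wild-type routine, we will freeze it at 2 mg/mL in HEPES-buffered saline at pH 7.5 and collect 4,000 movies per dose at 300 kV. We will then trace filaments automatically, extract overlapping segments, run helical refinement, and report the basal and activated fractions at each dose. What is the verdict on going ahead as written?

Your routine should transfer if the variant forms filaments like wild type, so that is the assumption to test.

Purity and cofactor loading argue against a damaged preparation. The lower melting point does not itself imply unfolding during cold grid preparation, and normal activity and activation show that the enzyme still responds to S-adenosylmethionine. Activation does not require filaments, however, so those assays cannot establish their presence.

The intact oligomerization loop and normal native PAGE are more encouraging. Yet a gel reports assembly under its own buffer and concentration conditions, and cannot establish long, regular helices. This proline borders the neighboring dimer, and the 15 °C drop suggests a real structural change. Altered packing could shorten or bend filaments while sparing everything you measured.

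The ligand adds a further risk because it rearranges the same regulatory domains that hold the filament together. In a weakened variant, raising the dose could increase activation while reducing the number of traceable filaments, or it could instead stabilize them. Either way, automatic tracing and helical refinement would select a different subset of the protein at each dose. You could obtain good maps with misleading basal and activated fractions, and more movies would not remove that bias.

My verdict is not to commit to the full series as written. First collect a small screening set at 0 and 500 µM, at your planned concentration and alongside wild type, using general particle picking and two-dimensional classification to compare filaments with short assemblies. If regular filaments dominate at both doses, proceed with your routine. Otherwise, use single-particle classification that includes the short species without imposing helical symmetry.

I am fairly confident that the variant will switch conformation. Altered assembly is an inferred risk rather than a finding, but it is plausible enough to justify that screen.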